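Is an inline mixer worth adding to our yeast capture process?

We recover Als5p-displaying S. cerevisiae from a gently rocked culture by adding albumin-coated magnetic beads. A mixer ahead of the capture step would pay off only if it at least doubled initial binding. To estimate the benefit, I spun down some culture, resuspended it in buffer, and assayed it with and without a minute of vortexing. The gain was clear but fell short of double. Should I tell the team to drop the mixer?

Don't drop it yet, because your unvortexed control was probably already partly activated. Als5p responds to force, apparently by clustering into high-avidity patches, and just pelleting and gently resuspending the cells can raise binding by more than half. Your process cells never see a centrifuge. Dividing by a spun control could therefore make a gain of well over twofold look too small.

Get the right denominator as follows.

1. Grow the yeast in medium that can also serve for the assay, such as synthetic medium with 50 mM MES at pH 5.5. Removing the buffer exchange is the change that matters most.
2. Read the density of a separate aliquot and throw it away. Dilute the culture gently with matching medium if needed.
3. Swirl just enough to suspend the cells and prepare three treatments. Leave U untouched. Spin S at your usual setting and resuspend it in the same medium. Treat V like S, then vortex it for one minute at 2,500 rpm. Use triplicates from at least two cultures.
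4. Slowly pipette 1 mL per tube and add about one bead per ten cells. Shake at 170 rpm for a fixed time of at most ten minutes, because the assay itself activates cells within roughly fifteen.
5. Collect the beads magnetically, wash once gently, and release the cells in 1 M NaOH for twenty minutes. Remove the beads and convert OD600 to cell number with your own calibration. This includes cells stuck to other cells.
6. Compare V/U with your twofold threshold. S/U tells you how inflated the old control was. Empty-vector cells should show no activation.

Don't substitute a slower spin or a rest, since neither is known to give baseline binding. The pelleting effect has not been widely characterized, so rely on your own ratios. If V/U clears the threshold, test the actual mixer against U before buying it.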